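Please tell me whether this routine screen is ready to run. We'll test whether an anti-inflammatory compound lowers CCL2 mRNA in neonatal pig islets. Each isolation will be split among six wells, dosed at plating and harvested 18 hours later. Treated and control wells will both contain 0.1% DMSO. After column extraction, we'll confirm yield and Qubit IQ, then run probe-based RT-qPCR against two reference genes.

Solvent effects are covered by your matched DMSO. I'm more concerned that you will sample when the material is most vulnerable, with only an inferred measure of its condition. Damage that slips past such a measure varies from tube to tube, and can either bury a treatment effect or imitate one.

At 18 hours, your wells will still contain acinar cells, the probable source of the RNase that spoils early extracts. A treated well with worse RNA could suggest suppression of CCL2, or general scatter could make you abandon a useful compound. Sharing a harvest time doesn't ensure equal damage, and your reference genes needn't decay in step with the target.

The screen needs one more step first. Through day 1, these islets average an RNA integrity number (RIN) of just 2 to 3, so assume degradation until you see otherwise. IQ can't overturn that assumption, because the small amount of evidence available shows it can flatter RNA too broken to quantify. Run a pilot harvest on a TapeStation, and then every experimental sample, requiring similar RINs in both arms, ideally at least 7. If the pilot falls below 5, move dosing to about day 3 and check again. If the first day is the very thing you need to study, use short amplicons and report the screen as exploratory.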